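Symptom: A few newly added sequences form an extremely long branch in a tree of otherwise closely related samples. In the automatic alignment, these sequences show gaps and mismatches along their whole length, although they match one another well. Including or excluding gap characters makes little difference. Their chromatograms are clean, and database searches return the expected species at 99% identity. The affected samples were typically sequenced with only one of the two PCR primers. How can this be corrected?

The new sequences are almost certainly reverse complemented, as happens when reads from the reverse primer are added without being flipped. BLAST searches both strands, so it finds the right species, but most aligners use only the orientation supplied.

To confirm, BLAST one affected sequence against a well-behaved one from your alignment. The strand should be reported as Plus/Minus.

Go back to the unaligned sequences and reverse complement the affected ones in AliView or MEGA. Trim primers and poor ends, realign the whole set with all old gaps removed, and rebuild the tree. Alternatively, MAFFT with --adjustdirection will orient and align them in one step. Put a correctly oriented sequence first, and note that flipped sequences gain the prefix _R_, which can break matches to your sample sheet. The long branch should disappear.

If the comparison is Plus/Plus or finds no match, check the gene names and coordinates of the database hits. The reads may cover a different locus or a barely overlapping part of the amplicon. Poor overlap calls for sequencing with the other primer, and a wrong locus for a new PCR.

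Keeping the primer name in each filename makes this easy to catch in future batches.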